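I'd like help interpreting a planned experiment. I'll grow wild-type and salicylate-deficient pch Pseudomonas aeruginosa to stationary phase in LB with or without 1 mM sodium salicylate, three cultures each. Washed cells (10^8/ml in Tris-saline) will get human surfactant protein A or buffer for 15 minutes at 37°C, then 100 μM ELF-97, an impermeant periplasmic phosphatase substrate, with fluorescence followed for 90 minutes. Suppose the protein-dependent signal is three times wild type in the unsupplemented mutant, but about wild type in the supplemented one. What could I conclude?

Let's follow a mutant cell. It grows to stationary phase with or without salicylate, building its envelope as it goes. We wash it, removing free salicylate, and expose it to SP-A for 15 minutes. ELF-97 then fluoresces when it gets through the outer membrane and meets a phosphatase.

Could the supplemented cell be just as leaky but have inactive phosphatases? It would need to lose about two thirds of its activity. Salicylate is a weak metal chelator, and after washing there should be far too little to sustain that inhibition. A lasting change in enzyme production is conceivable, but our supplemented wild type should show it too. If that signal holds steady, this explanation becomes unlikely, and a lysed aliquot would check it directly.

Could the cell lose its growth history while we wait? In Tris-saline it has little to grow on, so it should largely retain the envelope it built. Tris can loosen that envelope, but every group experiences this, and our buffer controls measure the resulting background leak.

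So, with supplemented wild type roughly unchanged, we can conclude that the pch mutant is more readily permeabilized by SP-A and that growth with salicylate restores approximately wild-type resistance. That is chemical complementation, supporting salicylate deficiency as the cause. It does not tell us whether salicylate acts itself or through a product such as pyochelin, and the threefold signal measures substrate access rather than threefold killing.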